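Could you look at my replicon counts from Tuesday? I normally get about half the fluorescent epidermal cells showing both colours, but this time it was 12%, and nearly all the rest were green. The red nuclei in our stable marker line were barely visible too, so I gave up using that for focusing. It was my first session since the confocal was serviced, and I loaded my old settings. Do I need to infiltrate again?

Probably not. Your stable marker was dim too, which points to the confocal's red channel, so set Tuesday's counts aside.

1. Check the 561 nm laser, dichroic, detection window, gain and pinhole, since old settings can load incorrectly or give different output after a service.
2. Image the marker line or a red fluorescent slide and compare it with a pre-service image. If it's still dim, ask the facility to check laser power and alignment, and use another microscope meanwhile.
3. Once red is back, reimage the infiltrated leaves and recheck thresholds with single-colour controls. Turning up the gain alone may still miss weak cells.

Reinfiltrate only if the leaves are past your usual scoring window, or if red stays scarce when the marker looks normal, in which case use a fresh red culture.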